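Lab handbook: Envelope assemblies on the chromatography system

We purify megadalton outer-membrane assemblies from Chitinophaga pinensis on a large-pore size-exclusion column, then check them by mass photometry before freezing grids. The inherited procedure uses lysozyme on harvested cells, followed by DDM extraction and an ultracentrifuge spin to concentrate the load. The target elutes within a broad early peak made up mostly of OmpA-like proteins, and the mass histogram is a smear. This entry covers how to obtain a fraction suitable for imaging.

OmpA-like proteins are far too small to elute this early alone. They are probably clustered on pieces of cell wall that lysozyme could not reach in whole cells. A sizing column treats each cluster as one big particle, so the clusters must be taken apart before loading. Steps 4 and 5 matter most.

1. Suspend washed cells in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% DDM, nuclease and protease inhibitors. Leave them for 45 minutes on ice so that the detergent dissolves the membranes shielding the wall.
2. Centrifuge for 25 minutes at 10,000 × g and 4 °C, and keep the liquid. This clears coarse debris, although small wall pieces remain.
3. Ultracentrifuge for 40 minutes at about 140,000 × g and 12 °C. This gathers the target and exposed peptidoglycan into a small volume.
4. Thoroughly resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Warm to 37 °C for 15 minutes. The enzyme can now cut the material linking the contaminants. For fragile targets, try a longer incubation at a lower temperature.
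5. Repeat step 3 and save a sample of the supernatant. The assembly sediments again, whereas detached proteins should stay in solution.
6. Dissolve the pellet in DDM-containing running buffer, clear it briefly and inject it. The column now has a real size difference to work with.
7. Analyse the peak and the saved supernatant by SDS-PAGE and mass spectrometry, since band position alone can mislead. Look for target subunits dominating the peak and OmpA-like proteins in the supernatant.

The wall explanation is an inference from gradient work in one species. For each new strain, put equal portions through the inherited and revised procedures to see whether the change helps.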